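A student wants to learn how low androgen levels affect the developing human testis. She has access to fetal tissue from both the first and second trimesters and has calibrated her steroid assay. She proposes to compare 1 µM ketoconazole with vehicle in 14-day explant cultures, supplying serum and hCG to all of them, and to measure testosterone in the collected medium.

Each measurement comes from one fragment's secretions, collected at complete medium changes every 48 hours and combined over the culture.

**1. Why might her design fail to produce deficiency?**

Added hCG can conceal ketoconazole's effect, possibly by boosting steroid production enough to compensate for incomplete inhibition. Normal-looking tissue would then tell her nothing about androgen loss.

**2. What should she change, and will her older controls still work?**

She should compare drug and vehicle, each with 0.1% DMSO, without adding hCG or LH. A separate group gets 1 IU/mL hCG to demonstrate responsiveness. Even unstimulated second-trimester tissue generally releases enough testosterone over 14 days for a decrease to be detected.

**3. How will she know that the model works?**

She calculates percentage suppression as 100 × (1 − treated/average vehicle value for that fetus) and confirms it by paired testing at each age before examining other outcomes. This check matters because labs report mixed outcomes and masking rests on little evidence. If she later needs hCG, she should test both treatments with and without it, keeping it only if suppression remains.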